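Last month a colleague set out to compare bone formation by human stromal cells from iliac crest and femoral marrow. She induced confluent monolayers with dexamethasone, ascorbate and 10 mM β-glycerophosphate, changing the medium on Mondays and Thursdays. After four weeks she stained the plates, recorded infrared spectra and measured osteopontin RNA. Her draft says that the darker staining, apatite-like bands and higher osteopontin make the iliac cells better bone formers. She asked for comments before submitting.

The main weakness is that the cultures may have received different phosphate doses. β-Glycerophosphate is cleaved largely by alkaline phosphatase, which varies widely between donors and increases during differentiation. Free phosphate then drops with every medium change. Because phosphate itself moves osteopontin, the RNA difference could reflect exposure. Excess phosphate also produces heavy, nonspecific deposits that can pass both staining and infrared inspection. I recommend repeating the work as follows.

1. Blend 0.3 M dibasic with 0.3 M monobasic sodium phosphate, roughly four parts to one, until the pH is 7.4. Sterilize by filtration.
2. Add one volume per hundred to low-glucose DMEM containing 10% serum, with no β-glycerophosphate. This adds 3 mM phosphate, for about 4 mM overall. Going to 10 mM would worsen the mineral and suppress collagen synthesis.
3. Include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, which are workable but not proven optimal.
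4. Induce at confluence on gelatin-coated plastic. Make medium weekly and feed twice a week for 28 days. For RNA, also run induced wells without extra phosphate.
5. Wash and fix the layers using Tris-buffered saline, never phosphate buffer. Scrape into 1 M hydrochloric acid, hold at 37 °C for 48 hours, and centrifuge.
6. Determine calcium with o-cresolphthalein complexone and phosphate with malachite green. Give both amounts and divide moles of calcium by moles of phosphate. Bone is near 1.63, and a value approaching 1 points to precipitation. Protein-bound ions also contribute, so naming the mineral phase requires X-ray diffraction.

The expected gain is steadier exposure, as sodium phosphate has not been shown to make better mineral than β-glycerophosphate at the same 3 mM dose. The evidence is narrow and other groups report mixed outcomes. She should measure phosphate in spent medium from both cell sources, early and late, to see whether it holds steady for her.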